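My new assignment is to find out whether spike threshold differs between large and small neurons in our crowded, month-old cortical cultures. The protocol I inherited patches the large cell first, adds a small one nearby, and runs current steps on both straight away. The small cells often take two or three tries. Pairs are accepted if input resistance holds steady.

Those extra tries matter. Every approach pushes fluid and glass against a membrane, which can send a wave of calcium into surrounding neurons and lower their thresholds for minutes. I could mistake that for a size difference. The resistance criterion would pass affected cells, and even loading the pipette with bath saline would not help.

So I will time everything from the final seal or attempt, whichever comes last. Five minutes is the floor, and I will use ten for every pair. Spike logging, even cell-attached, comes after that, followed by the steps.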